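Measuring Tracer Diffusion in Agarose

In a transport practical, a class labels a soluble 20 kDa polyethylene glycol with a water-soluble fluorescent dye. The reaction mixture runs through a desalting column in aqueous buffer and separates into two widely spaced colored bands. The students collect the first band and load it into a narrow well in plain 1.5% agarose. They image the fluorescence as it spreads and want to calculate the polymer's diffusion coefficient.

The students can analyze the spreading in the ordinary way. Aqueous cleanup becomes unreliable when agarose itself is labeled, because the gel can hold unreacted dye for weeks while its washes look clean. That situation calls for dissolving the agarose in DMSO, precipitating it with acetone, soaking it in acetone overnight and confirming that bleached spots in the recast gel stay dark.

In this practical, the labeling reaction never touched the agarose. It involved a dissolved polymer, which the column separated from the smaller free dye. The first band contains the tracer, and its movement through the gel is the intended measurement. Solvent treatment of the agarose would accomplish nothing.

Subtract the background and, once the patch is much wider than the well, fit a Gaussian to its profile along one axis at each time. Plot the variance against time and fit σ²(t) = σ₀² + 2Dt, where σ₀² is the starting variance. Half the slope gives the diffusion coefficient D. Use unsaturated images taken before the tracer reaches the gel's edges.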